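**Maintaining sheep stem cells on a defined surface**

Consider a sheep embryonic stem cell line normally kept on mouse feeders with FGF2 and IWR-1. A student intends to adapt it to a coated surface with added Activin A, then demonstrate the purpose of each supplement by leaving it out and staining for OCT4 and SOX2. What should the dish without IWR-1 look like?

It could remain positive, because requirements can change with the culture system. Established, primed bovine cells need IWR-1 on feeders, yet can retain both markers without it for four to five passages on vitronectin with FGF2 and Activin A. That result varies by laboratory and needs checking in sheep. Culture adapted cells for that period with and without 2.5 µM IWR-1. Repeat the pair with 3 µM CHIR99021, where marker loss confined to the inhibitor-free dish shows that both compounds act. Retain IWR-1 if its removal alone diminishes growth or either marker.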